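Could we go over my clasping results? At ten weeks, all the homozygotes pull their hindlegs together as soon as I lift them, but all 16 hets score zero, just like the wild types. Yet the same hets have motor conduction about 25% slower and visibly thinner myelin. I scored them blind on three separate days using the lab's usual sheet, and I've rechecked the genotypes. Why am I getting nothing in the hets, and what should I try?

How long do you suspend them? If it's the usual 10 to 30 seconds, you may well be stopping too soon. Mildly neuropathic mice can keep their hindlimbs spread for a minute or two and only gradually close them, while most wild types stay spread for six minutes. A zero also covers everything from full splay to noticeably reduced spread. Alternatively, mice with 25% slower conduction can move almost normally while their axons and muscle innervation remain intact.

I would try these in order:

1. Measure the spread over longer. With ethical approval, film one continuous six-minute suspension from the belly side, using a fixed support and camera and stopping for distress. Repeated short trials may not substitute. Still blinded, average the angle between the hindlimbs per mouse at 1 to 2 and 4 to 5 minutes. Compare with same-sex wild-type littermates, looking for narrower late angles. Plot each minute too, since your line's timing may differ. Homozygotes need only a brief lift as positive controls.
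2. Use a harder task. After two training days, film three crossings of a 6 mm beam and count hind foot slips. This can reveal problems even when posture is normal.
3. Retest at six and nine to twelve months, since behavioural signs may only appear with secondary axon loss.

Meanwhile, check the muscle response amplitudes in your existing conduction traces. Preserved amplitudes would fit thin myelin without much axon loss, and so little weakness.

If spread over the full six minutes and beam walking are also normal, report a subclinical neuropathy at this age, state the suspension time, and use conduction velocity and g-ratio as your het endpoints.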